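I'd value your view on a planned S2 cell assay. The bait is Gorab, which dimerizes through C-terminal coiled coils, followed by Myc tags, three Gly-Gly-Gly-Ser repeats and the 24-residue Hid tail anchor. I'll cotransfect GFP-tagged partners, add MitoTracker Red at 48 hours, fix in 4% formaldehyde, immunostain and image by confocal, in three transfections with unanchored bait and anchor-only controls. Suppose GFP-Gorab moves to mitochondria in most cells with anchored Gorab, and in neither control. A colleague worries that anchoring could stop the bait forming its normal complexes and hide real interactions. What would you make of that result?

The Hid tail inserts into the outer mitochondrial membrane and leaves everything upstream facing the cytosol. Gorab should therefore sit on the mitochondrial surface, held off the membrane by the Myc tags and flexible linker. GFP-Gorab has no mitochondrial targeting signal, so to accumulate there it needs something to bind.

Now, could the tether get in the way? The coiled coils are at the anchored end, so crowding or a bad orientation is conceivable. But that would reduce recruitment, and you would see GFP-Gorab staying in its usual locations. You have it moving to mitochondria in most cells, so enough of the anchored bait is evidently folded and accessible to bind. The worry would bear on a partner that failed to move, where a negative wouldn't exclude binding, but it can't account for this positive.

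The controls cover the other ways of getting there. Anchor alone shows that the GFP fusion isn't drawn to the Hid tail or to mitochondria carrying it, and unanchored bait shows that extra Gorab doesn't send it there either. Recruitment needs Gorab on the mitochondrial surface.

So I'd read this as Gorab self-association in S2 cells, just as its known dimerization predicts, and as a working positive control for the assay. Report the fraction of cotransfected cells with GFP on MitoTracker-positive structures for each of the three transfections, and go on to the other partners with the construct as it is.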